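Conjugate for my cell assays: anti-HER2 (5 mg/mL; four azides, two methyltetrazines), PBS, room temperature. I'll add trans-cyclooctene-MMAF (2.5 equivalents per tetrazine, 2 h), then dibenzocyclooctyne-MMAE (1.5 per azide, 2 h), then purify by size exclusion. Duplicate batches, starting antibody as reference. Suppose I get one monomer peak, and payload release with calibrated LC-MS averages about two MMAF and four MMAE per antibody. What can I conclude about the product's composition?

At 5 mg/mL, your antibody is about 33 µM, giving 67 µM tetrazine and 133 µM azide. Trans-cyclooctene at 167 µM should consume the tetrazines within minutes, leaving about 100 µM spare.

That excess could react with azides, but at a rough rate constant of 0.01 per molar per second, it would take only 1 to 2% of them over four hours. Dibenzocyclooctyne is essentially unreactive towards methyltetrazine, which is already consumed anyway. Cross-reaction is too small to change the picture.

The azide step has less margin. With 200 µM dibenzocyclooctyne, a rate constant of 1 per molar per second gives roughly 65% conversion in two hours, while 95% needs about 4. That is fast for this chemistry, though attainable with favourable azides and sites, and a slow reaction would have shown up as low MMAE. Hiding it would require more than one free drug-linker per antibody to survive size exclusion, which is unlikely with a well-resolved monomer peak.

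You can conclude that the product is monomeric and predominantly carries two MMAF and four MMAE on the same antibody. Averages usually conceal a distribution, but yours sit at the maximum each handle allows, so there are essentially no overloaded molecules to offset underloaded ones. How predominant depends on assay precision: 95% occupancy at six independent sites gives about 74% fully loaded antibody, and 98% gives about 89%. You would need intact mass analysis only to quote that percentage.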